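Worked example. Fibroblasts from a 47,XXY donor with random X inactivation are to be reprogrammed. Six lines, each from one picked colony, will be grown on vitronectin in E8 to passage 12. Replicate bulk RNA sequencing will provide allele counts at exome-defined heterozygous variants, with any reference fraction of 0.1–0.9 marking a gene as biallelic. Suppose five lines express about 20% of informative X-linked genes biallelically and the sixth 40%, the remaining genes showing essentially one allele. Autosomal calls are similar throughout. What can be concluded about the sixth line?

Let's trace the second allele from the colony onwards. A picked colony could contain two founders that silenced opposite Xs, and pooling their RNA would give biallelic calls without reactivation. But that mixture contributes a second allele at every normally silenced gene. At 30:70, we would call nearly everything biallelic. Near 10:90, only some genes would cross our threshold, but the rest would sit just beneath it. Here 60% show essentially one allele, so mixing cannot reasonably explain the excess.

Next we follow the RNA through extraction, sequencing and counting. Genomic DNA contamination would also add second alleles across the X, while a general calling problem should disturb the autosomes. Neither fits.

We are left with gene-selective expression from the inactive X. The sixth line most likely has partial reactivation, or erosion of X inactivation, on top of the roughly 20% baseline from escape and pseudoautosomal genes. We cannot tell whether this arose during reprogramming or passaging, or was inherited from an unusual founder. We would check XIST and whether the extra genes cluster and rise in expression, and keep this line out of estimates of normal escape.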